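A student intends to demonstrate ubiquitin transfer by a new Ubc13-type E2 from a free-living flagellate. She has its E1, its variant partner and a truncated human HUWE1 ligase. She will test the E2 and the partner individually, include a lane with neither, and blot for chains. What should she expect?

**Must the partner-only lane be blank?**

No. Truncated HUWE1 can make chains with a noncatalytic Leishmania variant despite a clean no-E2 lane. Evidence is scant, but hers might behave similarly.

**Which additions would demonstrate transfer?**

She needs a reducible E2–ubiquitin band, formed without partner or ligase, and product that disappears when a folded, separately purified catalytic cysteine-to-alanine mutant replaces the wild type at equal concentration.

**What if the E2 gives no smear?**

It may need its partner. She should withhold a verdict until she has compared ligase reactions with and without it, seeking monoubiquitination and free chains.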